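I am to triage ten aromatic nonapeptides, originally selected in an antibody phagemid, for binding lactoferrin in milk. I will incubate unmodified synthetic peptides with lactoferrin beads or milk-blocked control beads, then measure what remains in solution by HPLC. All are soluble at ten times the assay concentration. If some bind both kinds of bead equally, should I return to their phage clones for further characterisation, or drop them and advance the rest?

Precipitation could masquerade as binding, but the solubility margin answers that.

What gives me pause is rejecting small binders that come from a tagged construct, since extra bulk can make or break contacts. The A2A adenosine receptor, for instance, signals poorly with a large purification tag on its inner tail, probably because its G protein is hindered. On phage, an aromatic peptide combined with a long tagged linker can stick to blocked surfaces and be unfairly discarded.

But the linker has to be physically present to do that, and my peptides have no tag, spacer or p3. Whatever the control beads remove is the peptide itself, in the form I want to use. More phage work could not overturn that. I will drop the indiscriminate ones and advance those that prefer lactoferrin.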